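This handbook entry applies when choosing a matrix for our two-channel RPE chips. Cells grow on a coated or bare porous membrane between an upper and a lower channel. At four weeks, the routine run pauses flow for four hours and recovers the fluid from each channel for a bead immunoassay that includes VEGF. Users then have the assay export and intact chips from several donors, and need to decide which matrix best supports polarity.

1. Do not rank by lower:upper VEGF, because brief collections can make polarized cells on coatings appear unpolarized or inverted.
2. Fix, cross-section and stain membranes for BEST1, because its basolateral position reports polarity directly.
3. Divide basolateral fluorescence per signal area by its apical counterpart, so that unequal areas cannot skew the score. Values above one indicate correct orientation.
4. Rank matrices by mean score, calling differences within donor variation ties, because these may be noise.
5. Keep VEGF as corroboration only, because even daylong collections may retain coating effects.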